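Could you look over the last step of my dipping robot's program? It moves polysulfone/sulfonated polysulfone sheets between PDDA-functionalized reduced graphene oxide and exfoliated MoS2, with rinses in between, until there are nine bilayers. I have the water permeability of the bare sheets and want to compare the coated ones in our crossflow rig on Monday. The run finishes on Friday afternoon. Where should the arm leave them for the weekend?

Most people would park them straight in water, since drying restacks MoS2 and collapses support pores. But a coating that has never dried can peel off this support during immersion. End the program after the last rinse, give the sheets 10 minutes at 60 °C, and only then submerge them. Do not dry them completely, because a dehydrated support loses its permeability. With your nanosheet polycation, expect to give up about a fifth of the flow. The evidence for better adhesion is only visual, so soak a heated and an unheated offcut and look for floating brown film.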